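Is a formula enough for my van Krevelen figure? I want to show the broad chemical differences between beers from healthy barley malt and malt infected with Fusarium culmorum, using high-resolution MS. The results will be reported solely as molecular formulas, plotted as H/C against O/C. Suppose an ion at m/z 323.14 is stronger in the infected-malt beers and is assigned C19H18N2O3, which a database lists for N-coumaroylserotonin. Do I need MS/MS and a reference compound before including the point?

Plot the point from its formula, with no extra runs. Apply your normal checks on mass error, isotope pattern and adduct assignment, then calculate the ratios from the neutral formula. H/C is 18/19, or about 0.95, and O/C is 3/19, or about 0.16.

There is a real identity problem with this feature, but it arises when someone names the compound or picks transitions for it. In small-scale lager from barley heavily inoculated with F. culmorum, the elevated C19H18N2O3 peak is an isomer of N-coumaroylserotonin. It separates from the authentic compound on the column and fragments to m/z 131.05 in place of 147.04. Anyone naming it or building a targeted assay needs to compare retention and that acyl ion in spiked and unspiked extract.

You are reporting formulas alone. Both isomers contain exactly the same numbers of carbon, hydrogen and oxygen atoms, so they land on the same spot, and telling them apart would change nothing in your figure. List the point as C19H18N2O3 and treat it like all the others.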